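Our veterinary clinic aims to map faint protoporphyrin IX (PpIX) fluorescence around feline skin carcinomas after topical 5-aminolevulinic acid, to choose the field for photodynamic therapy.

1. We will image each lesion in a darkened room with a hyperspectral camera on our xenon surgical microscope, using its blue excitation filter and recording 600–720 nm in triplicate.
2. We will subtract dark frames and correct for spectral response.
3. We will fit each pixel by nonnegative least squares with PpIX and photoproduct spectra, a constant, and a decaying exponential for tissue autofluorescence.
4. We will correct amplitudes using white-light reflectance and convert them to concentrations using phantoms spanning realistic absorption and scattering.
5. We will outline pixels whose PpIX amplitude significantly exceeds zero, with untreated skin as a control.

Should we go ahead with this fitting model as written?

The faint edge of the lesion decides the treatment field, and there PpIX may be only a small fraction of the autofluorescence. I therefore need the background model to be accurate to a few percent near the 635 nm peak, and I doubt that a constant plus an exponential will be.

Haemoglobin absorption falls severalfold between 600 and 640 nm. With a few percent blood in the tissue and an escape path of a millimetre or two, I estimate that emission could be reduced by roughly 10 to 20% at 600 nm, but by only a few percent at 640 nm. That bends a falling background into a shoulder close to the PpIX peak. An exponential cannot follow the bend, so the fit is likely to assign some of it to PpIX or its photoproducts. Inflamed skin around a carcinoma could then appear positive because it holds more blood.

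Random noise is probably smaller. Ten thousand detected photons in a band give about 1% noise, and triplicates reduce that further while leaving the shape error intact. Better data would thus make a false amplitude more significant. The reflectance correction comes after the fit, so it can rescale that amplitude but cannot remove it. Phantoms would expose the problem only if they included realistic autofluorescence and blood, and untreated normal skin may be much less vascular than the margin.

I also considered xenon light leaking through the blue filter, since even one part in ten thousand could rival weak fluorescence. Could your model represent that light? Dark frames won't remove it, and it need not be flat, because skin reflects more towards the red and the filter's blocking may weaken there. If it outweighs autofluorescence, the background will rise with wavelength. A constant plus a decaying exponential with nonnegative weights can only stay level or fall. The fitted background would then sit too high at the short end, where the main PpIX peak lies, and leave large residuals. That would probably suppress faint PpIX and could make the field too small, although I can't say by how much.

I would not use the model as written. Replace the background with a straight line whose slope can take either sign, keeping the PpIX and photoproduct amplitudes nonnegative. Check its residuals on phantoms without PpIX and on normal and inflamed skin before application, adding curvature or a measured leakage spectrum only if structure such as the haemoglobin shoulder remains. Then add small known PpIX signals to those blank spectra and confirm that the fit recovers them.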